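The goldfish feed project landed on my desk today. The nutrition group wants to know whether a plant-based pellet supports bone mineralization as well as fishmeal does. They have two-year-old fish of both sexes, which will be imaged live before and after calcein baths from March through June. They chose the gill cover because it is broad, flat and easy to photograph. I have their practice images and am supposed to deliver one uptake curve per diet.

What lies between that bone and the camera? In spring, male goldfish grow breeding tubercles on their gill covers. On the zebrafish jaw, the dead keratinized caps of such tubercles soak up calcein. Shedding wipes out the signal within a day, and it takes 7–14 days to come back. If goldfish behave similarly, my curves could follow courtship more than feed. A prestain image won't rescue them, since the amount of stainable skin changes between baths.

So the main job is keeping tubercles out of the measurement.

1. I'll map them on every anesthetized fish at every visit, whatever its sex. I need reflected light as well as fluorescence, and a glancing view to show raised cones.
2. Where a fish fits under the confocal, I'll scan from skin into opercular bone, with locked settings, a pinhole around one Airy unit and reflection marking the surface.
3. I'll reslice each stack, find its own skin boundary, and delete the epidermis before flattening it. Being bright doesn't make something bone.
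4. I'll anchor my region to bony landmarks, avoiding cones that might shade it.
5. For camera images, the final region has to wait until June. Any place that ever carried a tubercle is excluded on all dates, along with its halo, and is off limits for background too. If nothing remains, I'll need a bone under smooth skin, so I should photograph one from the start.
6. I'll calculate F = (mean bone − mean background) / mean fluorescent reference and plot post-bath minus pre-bath F.
7. Alongside it I'll plot tubercle brightness and spawning dates. Shared swings, sudden losses on one cheek or quick rebounds will send me back to the masks.

I am borrowing from another species, where even the timing rests on limited observation. I'll watch a few stained goldfish daily, compare masked and unmasked values, and ask for endpoint cryosections and micro-CT before anyone changes the feed.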